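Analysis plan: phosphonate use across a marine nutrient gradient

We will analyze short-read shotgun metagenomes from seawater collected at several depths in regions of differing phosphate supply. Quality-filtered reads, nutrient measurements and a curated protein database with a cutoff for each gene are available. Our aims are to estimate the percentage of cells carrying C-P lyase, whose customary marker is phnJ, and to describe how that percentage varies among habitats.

Prevalence will be reported on the basis of agreement among three required subunits. Curation validates the references, but a read spanning 30–40 amino acids can still come from a protein with another function. Consequently, phnJ alone can give roughly ten times the abundance of an obligate partner, and even the opposite trend. Such background matters most where carriers are rare, so it also flattens habitat contrasts.

1. We will confirm that phnI, phnJ and phnM co-occur in reference genomes and record their copy numbers, since phnM often has extra copies.

2. Each gene will be searched separately. Its prevalence will equal (hits ÷ gene length ÷ mean copies per carrier genome), divided by the mean of (hits ÷ gene length) for several universal single-copy genes.

3. Within each sample, ratios between subunits should be near one. Counting error and scatter among the single-copy genes will set a rough tolerance.

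4. Best-hit taxonomy will be tabulated by gene and habitat. Lineages abundant for one subunit but absent for another will be flagged, and estimates recalculated from lineages supported by all three.

5. Any excess will be examined through stricter identity cutoffs, searches against a general protein database, checks for pileups on one reference segment and inspection of neighboring genes in assemblies. A successful correction should bring the estimates together.

6. Trends will be tested gene by gene and attributed to the pathway only if all three agree. Two are insufficient because they may share suspect lineages.

7. If disagreement persists, we will publish every estimate and provisionally favor the lower, taxonomically plausible values.

False matches are a likely but unproven explanation for such gaps, and sparse references could also depress the lowest count. We will therefore identify the outlier from our own data. Even concordant results will be described as genetic potential.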